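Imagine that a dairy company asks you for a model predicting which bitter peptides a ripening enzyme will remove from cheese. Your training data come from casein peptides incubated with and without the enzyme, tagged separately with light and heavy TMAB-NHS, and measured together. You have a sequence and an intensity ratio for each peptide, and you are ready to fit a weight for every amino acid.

Train on everything, and your model may learn reagent chemistry as enzyme preference. Tag impurities can put iodine on Tyr and His and a cyano group on Cys, depleting light and heavy signals unequally. So search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da), then withhold all sequences containing those residues from training. That includes their unmodified versions, which carry the false ratios. Tell the company those residues are untested. Batch quality is uncertain, so lift this restriction only when identical untreated samples label equally, with negligible side products.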